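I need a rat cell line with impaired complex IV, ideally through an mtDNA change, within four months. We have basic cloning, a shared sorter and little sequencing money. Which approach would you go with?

I'd use a DdCBE mitochondrial base editor to put an early stop codon in Mt-Co1. Editing the C opposite the G of a TGA tryptophan codon gives TAA, and that C sits in the enzyme's preferred TC context. Request published rat constructs or order synthesis, since TALE assembly could eat your schedule. Mouse designs may not match. If designing with the G1333 split, centre that C in the spacer and put the C-terminal deaminase half on the TALE recognising the coding (light) strand, which favours editing of the opposite strand. This is less certain outside mouse, so also try one pair reversed.

Use an easily transfected line such as C6, and put a different fluorescent marker on each editor half. Test two or three pairs, sort double positives at 48 hours, and Sanger sequence a week later. Repeat with the best pair every two weeks, usually for three or four rounds, aiming above 90% because lower loads often leave respiration intact. Keep cells in high glucose with 1 mM pyruvate and 50 µg/mL uridine throughout, or you will select against your mutants.

Allow a month for constructs, two for editing, and one for cloning and checking COX1 protein and complex IV activity. Keep three clones and an inactive editor control, and save deep mtDNA sequencing for those and the parent.

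If you have no working pair by week six, switch to CRISPR knockout of nuclear Cox10, which gives a severe deficiency in about two months. Order those guides now as insurance.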